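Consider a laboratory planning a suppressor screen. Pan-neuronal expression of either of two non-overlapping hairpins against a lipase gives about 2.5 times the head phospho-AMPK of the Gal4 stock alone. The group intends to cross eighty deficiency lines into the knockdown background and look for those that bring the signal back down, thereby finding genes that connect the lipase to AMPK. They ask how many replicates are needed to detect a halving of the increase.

The replicate number depends on how much of the increase belongs to the lipase, and that is still unknown. Driving even a hairpin with no fly target in neurons can double or triple head phospho-AMPK. Both lipase hairpins could share this response, so the screen might recover modifiers that have nothing to do with the lipase.

Before sizing the screen, cross the driver to a luciferase hairpin matched for background, vector, hairpin type and landing site. Also drive two or three hairpins against genes with no expected AMPK connection. Raise these alongside the knockdowns and parental controls, and measure phospho-AMPK, total AMPK and a loading control on shared gels. This pilot matters all the more because the artifact's reported size rests on little evidence.

Calculate knockdown divided by luciferase, with a confidence interval. If luciferase flies were at 2.0 times the driver stock, the lipase effect would be just 2.5/2.0 = 1.25-fold. Proceed only if the knockdowns clearly exceed the spread of control hairpins and a mutant or tissue-specific CRISPR agrees. Then base the power calculation on halving the excess over luciferase.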